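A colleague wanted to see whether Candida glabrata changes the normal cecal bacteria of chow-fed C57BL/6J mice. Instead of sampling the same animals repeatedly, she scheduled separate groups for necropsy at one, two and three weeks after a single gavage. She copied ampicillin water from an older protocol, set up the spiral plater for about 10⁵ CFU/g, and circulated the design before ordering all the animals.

Drop the ampicillin, because it disturbs the community she wants to measure. On plain water, one gavage of 10⁸ cells can give three weeks of carriage, but at only about 10³ CFU/g of cecum, which her settings could miss. She should spread undiluted homogenate and calculate what one colony represents per gram. Evidence for such persistence comes from one facility. Elsewhere, similar doses can clear within a week, for unknown reasons. She should therefore pilot several untreated cages, proceeding only if most mice plateau and remain positive on day 21 while saline controls stay negative.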